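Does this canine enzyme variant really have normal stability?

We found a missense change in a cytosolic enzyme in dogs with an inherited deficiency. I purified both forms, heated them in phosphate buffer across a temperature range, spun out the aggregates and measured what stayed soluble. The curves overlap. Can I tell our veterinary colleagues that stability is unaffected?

Your enzyme works in cytosol, but you heated it in dilute buffer. Cytosol holds hundreds of grams of macromolecules per litre, and this crowding favours self-association, so your overlap could be a false negative. Heat both forms side by side with and without 30% (w/v) Ficoll 70. Normalize each to its own 4°C control in the same medium, fit the midpoints, and subtract wild type from variant. A more negative gap in Ficoll indicates a weakness that buffer understates. Evidence on how often this happens is thin, so check your own pair before reporting.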